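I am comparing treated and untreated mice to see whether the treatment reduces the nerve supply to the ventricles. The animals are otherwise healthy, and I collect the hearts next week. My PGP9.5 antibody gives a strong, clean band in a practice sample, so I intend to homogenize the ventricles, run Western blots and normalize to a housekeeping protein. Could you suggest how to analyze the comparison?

An unchanged band could persuade you that the nerves are intact when half are gone. Cardiomyocytes also make PGP9.5 (UCHL1), supplying roughly three quarters of it in healthy mouse myocardium. That share is provisional, and checking it takes cell-specific knockout tissue. Normalization cannot remove the muscle signal, so save tissue for sections. Co-stain PGP9.5, troponin T and tyrosine hydroxylase, and count only fibers outside myocytes in matched regions. Divide fiber area by myocardial area, average per heart, and compare with controls, checking that tyrosine hydroxylase agrees. Call any PGP9.5 blot total myocardial UCHL1.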